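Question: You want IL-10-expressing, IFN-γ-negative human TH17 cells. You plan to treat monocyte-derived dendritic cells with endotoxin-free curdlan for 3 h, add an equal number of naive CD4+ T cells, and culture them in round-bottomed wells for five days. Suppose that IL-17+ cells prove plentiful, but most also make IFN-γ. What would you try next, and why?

Model answer: Endotoxin in the stimulus would be the obvious suspect, but this curdlan is free of it. What remains is the short gap between activating one cell and asking it to direct another. Signals that require several rounds of gene expression come late, and a cell that starts differentiating without them may keep to its first path.

After dectin-1 ligation, IFN-β induces integrin β8, which peaks at around 16 h and helps release active TGF-β. T cells added at 3 h probably start out without this restraint on IFN-γ. Abandoning curdlan would mean discarding a stimulus that can give the wanted cells.

I would change the priming time first, because that alone can turn a mainly IFN-γ-positive TH17 population into a mainly negative one. Using the same donors, I would compare 3 h with 48 h and with unstimulated cells, expecting only about one IL-17+ cell in five to co-produce after the longer wait. I would also supplement short-primed co-cultures with active TGF-β1 at 20 ng/ml, which should cause a similar drop if its absence is to blame. Finally, I would check sorted IL-17+ cells for higher IL10 and MAF, and lower IFNG and TBX21.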